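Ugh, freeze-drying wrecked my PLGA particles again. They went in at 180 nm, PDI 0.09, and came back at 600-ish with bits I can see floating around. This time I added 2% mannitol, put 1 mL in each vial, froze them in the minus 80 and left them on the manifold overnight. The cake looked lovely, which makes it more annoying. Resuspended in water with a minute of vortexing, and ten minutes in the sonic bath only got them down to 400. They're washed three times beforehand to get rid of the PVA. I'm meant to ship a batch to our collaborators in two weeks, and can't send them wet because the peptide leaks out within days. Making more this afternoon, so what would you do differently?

Swap the mannitol for 10% w/v trehalose or sucrose. Mannitol crystallises, giving a lovely cake while the particles get squeezed together. The other two form a glass that keeps them apart. Mix your suspension 1:1 with filtered 20% sugar, aiming for 5 mg/mL particles or less.

The next suspect is overwashing, since residual PVA helps redispersion. Try two washes, and check the size afterwards in case pelleting is causing aggregation. Warming on the manifold is less likely, but sugar cakes collapse more easily than mannitol, so use 0.5 mL fills, load them hard frozen and dry for 24 to 48 hours, ideally below 0.1 mbar.

Split today's batch between 5% trehalose, 10% trehalose and 10% sucrose, each with two or three washes. Freeze and thaw a spare aliquot of each. Growth after thawing points to freezing damage, so try liquid nitrogen, while growth only after drying points to the cycle.

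Reconstitute to the original volume, wait five minutes and swirl. Aim for under about 220 nm and a PDI below 0.2. If none passes, add back 0.1 to 0.5% PVA. Ship tightly sealed with desiccant.

Keep some aliquots in sugar at minus 80, too. If they retain their size and peptide on thawing, you can ship those on dry ice.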